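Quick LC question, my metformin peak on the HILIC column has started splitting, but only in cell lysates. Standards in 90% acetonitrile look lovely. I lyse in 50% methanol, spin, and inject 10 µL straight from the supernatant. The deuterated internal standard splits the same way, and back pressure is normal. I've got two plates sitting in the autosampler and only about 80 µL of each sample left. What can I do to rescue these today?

This is almost certainly an injection solvent mismatch, and your samples should be fine. Water and methanol are both strong eluents in HILIC, so 10 µL of 50% methanol carries some metformin down the column before it can focus. That also explains why the internal standard splits while your acetonitrile standards don't.

Pause the queue and inject 2 µL of one lysate, or 1 µL if it still shows a shoulder. If the peak is clean and your lowest samples have enough signal, run both plates that way with standards in matching solvent. Check an empty-vector or other low sample before committing.

If you need more signal, transfer 20 µL of each sample to a fresh plate and add 80 µL of acetonitrile. That brings the water down to 10% and leaves you about 60 µL in reserve. Seal, mix, and spin for 10 minutes at around 3,000 g, because more protein and salt may precipitate. Inject 5 to 10 µL of supernatant, increasing only while the shape holds. Ten microlitres loads the same amount as 2 µL of neat lysate, but the weaker solvent may let you inject 20 µL. The internal standard is already present, so the ratios are preserved. Try two or three samples first, and treat calibrators and QCs made in blank lysate identically.

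If splitting persists, salt from residual uptake buffer is the next suspect. A clean standard in 50% methanol will tell you, since it should split at 10 µL if solvent alone is responsible. For salt, dilute further and use 10 to 20 mM ammonium formate in the mobile phase, with at least ten column volumes of re-equilibration. If sensitivity then runs short, dry down 40 µL, redissolve in 4 µL of water, add 36 µL of acetonitrile and spin.

Keep the original plates sealed and cold meanwhile, and reinject any samples that have already given split peaks.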